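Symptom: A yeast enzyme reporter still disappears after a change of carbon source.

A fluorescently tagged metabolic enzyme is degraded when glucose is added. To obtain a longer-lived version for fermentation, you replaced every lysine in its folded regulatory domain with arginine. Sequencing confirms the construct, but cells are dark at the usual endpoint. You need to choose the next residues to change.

Action: Make fewer changes in that same domain. A useful substitution may already be present, hidden because its companions make the enzyme vulnerable to removal in another way.

Look up ubiquitination sites, including those from other growth conditions. Introduce the strongest candidates into the original enzyme individually and as one small group, then repeat the shift. Measure fluorescence against wild type before adding glucose. A weak starting signal makes a dark endpoint especially uninformative, and a normal one does not clear the domain.

Evidence for this masking comes from a plant protein, so let the individual mutants show whether it applies here.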